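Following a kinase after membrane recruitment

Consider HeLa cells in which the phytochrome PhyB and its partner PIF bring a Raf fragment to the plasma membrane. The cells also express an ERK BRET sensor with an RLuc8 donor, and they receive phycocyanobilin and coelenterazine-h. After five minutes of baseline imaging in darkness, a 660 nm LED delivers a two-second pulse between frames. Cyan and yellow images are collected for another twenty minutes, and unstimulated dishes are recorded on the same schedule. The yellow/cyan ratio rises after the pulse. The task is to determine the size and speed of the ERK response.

A BRET ratio reports sensor activity faithfully as long as nothing else changes its two channels by different proportions. With RLuc8 and coelenterazine-h, a few seconds of light near 440 nm can break this condition. Cyan emission drops for up to about two minutes, and the ratio rises as though the sensor had responded. For that reason, the blue-light receptor CRY2 is better stimulated at 490 nm for about 100 ms when paired with this reporter.

Here the only stimulus is at 660 nm, far from the substrate's absorption peak near 435 nm. The cause of that artifact is absent, so keep the stimulus and analyze the recording in the ordinary way.

1. Outline each cell, and apply the same outline to the aligned cyan and yellow images.
2. Subtract the mean intensity of a cell-free region from each channel in every frame. Set aside cells that saturate the camera or barely exceed background.
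3. Divide corrected yellow by corrected cyan to obtain the ratio R. Keep the frames just after the pulse, because they define the onset.
4. Average R over the five baseline minutes to obtain R₀, and express each time point as (R − R₀)/R₀.
5. Process the unstimulated dishes identically, and subtract their mean trace to account for drift.
6. Record each cell's peak change and the time taken to reach half of it. If the trace is still climbing at the end, report the final value and say that no peak was reached.
7. Average the cells within each dish, then report means and confidence intervals across independent experiments.

The drift-corrected rise can be read as the sensor's response to ERK activation. Its peak gives the size of the response, and its half-rise time gives the speed.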